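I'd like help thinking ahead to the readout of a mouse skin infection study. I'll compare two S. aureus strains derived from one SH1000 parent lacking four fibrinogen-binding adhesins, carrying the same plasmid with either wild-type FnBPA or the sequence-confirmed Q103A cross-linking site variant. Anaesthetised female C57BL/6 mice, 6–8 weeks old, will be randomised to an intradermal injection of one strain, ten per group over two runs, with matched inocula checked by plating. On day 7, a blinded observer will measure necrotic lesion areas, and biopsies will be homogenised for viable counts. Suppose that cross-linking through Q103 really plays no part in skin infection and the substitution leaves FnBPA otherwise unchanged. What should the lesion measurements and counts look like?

Let's start with what this skin model relies on. It usually uses strains that reliably cause necrosis and carry their relevant genes on the chromosome. Ours lacks four adhesins and carries FnBPA on a plasmid, so we have two things to consider.

First, could the strain be too mild to give measurable lesions? Necrosis depends heavily on secreted factors, especially alpha-toxin, which the adhesin deletions leave in place. SH1000 may give modest lesions, but that affects both groups equally. It would limit the comparison only if most mice had no necrosis or had cleared the infection by day 7.

Second, could the plasmid be lost during a week without selection? Some loss is plausible, and we can measure it by plating with and without antibiotic. To create a difference, however, loss would have to be unequal. With the same backbone and an otherwise unchanged protein, we have no reason to expect that. Heavy loss could hide a real effect, but we have supposed that there is none.

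So we should expect similar lesion areas and similar viable counts in the two groups. Both strains retain FnBPA's ordinary fibrinogen and fibronectin binding, and the one function that differs is irrelevant by assumption. Individual lesions may vary severalfold and counts by roughly a log or more, with overlapping distributions and perhaps a shared shift between runs. The ratios between strains should be near one, with no reproducible disadvantage for Q103A.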